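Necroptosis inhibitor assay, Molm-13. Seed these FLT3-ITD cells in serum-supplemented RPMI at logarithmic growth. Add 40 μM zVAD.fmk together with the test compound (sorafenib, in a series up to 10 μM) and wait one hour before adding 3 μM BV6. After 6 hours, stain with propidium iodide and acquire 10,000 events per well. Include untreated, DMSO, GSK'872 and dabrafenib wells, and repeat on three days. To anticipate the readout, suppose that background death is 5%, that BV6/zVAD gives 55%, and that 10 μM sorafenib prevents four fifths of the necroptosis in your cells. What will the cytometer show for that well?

BV6/zVAD adds 50 percentage points of death to your 5% background. Preventing four fifths of that leaves 10 points, provided that sorafenib adds little death of its own.

That proviso deserves thought, because Molm-13 cells depend on FLT3-ITD and 10 μM sorafenib is far above the concentration needed to inhibit it. However, losing FLT3 signalling causes growth arrest and then mainly caspase-dependent apoptosis, with membrane rupture typically developing over a day or more. Your cells see the drug for only seven hours, with zVAD present throughout, and propidium iodide reports only ruptured membranes. Serum binding also reduces the free drug available for off-target toxicity. To erase the protection, sorafenib would have to kill nearly half of the surviving cells, whereas a few percent is more plausible. A sorafenib plus zVAD well without BV6 would measure that contribution.

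Expect about 15% propidium iodide-positive cells, or roughly 1,500 of 10,000 events, compared with about 5,500 for BV6/zVAD alone. Direct toxicity might add a few points, but the rescue should be clear.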